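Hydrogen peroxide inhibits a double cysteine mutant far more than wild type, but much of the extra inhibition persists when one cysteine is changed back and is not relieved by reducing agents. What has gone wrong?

Most likely the peroxide is oxidizing one of the introduced cysteines directly. It first makes a sulfenic acid, which can form a disulfide if a partner is close enough, but otherwise can go on to sulfinic and sulfonic acids. These add bulk and negative charge, and neither DTT nor TCEP reverses them. That explains both observations, so only the reversible inhibition that needs both cysteines is a candidate for your intended crosslink.

Normalizing to wild type therefore overstates its effect. With R as the fraction of current remaining, calculate R_expected = R_single1 × R_single2 / R_wildtype. Inhibition from linking is then 1 − R_double / R_expected, which is approximate because both reactions compete for the same thiol.

The next possibility is that the mutation makes a native methionine or cysteine more vulnerable to oxidation. Put serine or alanine at the offending position: if the extra sensitivity remains, the introduced thiol is not the target, and you should move the site. Less likely, the remaining cysteine bonds to a native cysteine or its counterpart in another subunit, and that disulfide is buried or your reductant is spent. Try freshly made 10 to 20 mM DTT at pH 8 for ten minutes. An intersubunit bond should also show on a nonreducing gel, provided you block free thiols with about 20 mM N-ethylmaleimide before denaturing so that bonds cannot form in the tube.

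For the next attempt, run wild type, both singles and the double together, with a buffer-only time control. Reduce first and wash thoroughly, since some bond may already have formed. Then try 1 µM copper sulfate for about 40 seconds, which can link a close extracellular pair while sparing the controls. It may not suit every site, and it inhibits some channels directly, so check wild type first. In parallel, try peroxide at a tenth and a hundredth of your present concentration, with 0.1 mM EDTA, if your protein tolerates it, to limit metal-catalyzed damage. Other oxidants that favor disulfides are 0.5 mM diamide or 10 µM copper with 30 µM phenanthroline (keep EDTA out of all copper solutions). You want a condition where both singles behave like wild type and the effect on the double survives washout and reverses with DTT. Take your effect size from the reagent that disturbs the controls least.

If none works, the cysteines are probably too far apart or badly oriented. Try a short bifunctional MTS crosslinker with the same controls, or move the sensitive cysteine by a residue or two.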